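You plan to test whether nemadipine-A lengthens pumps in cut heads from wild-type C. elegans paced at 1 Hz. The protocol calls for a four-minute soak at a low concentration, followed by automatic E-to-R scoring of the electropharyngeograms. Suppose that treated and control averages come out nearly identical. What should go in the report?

The brief, low-dose soak stands out. Under those conditions E-to-R can look unchanged, although nemadipine-A prolongs filmed contractions in paced, intact worms. Measuring to the later terminal bulb spike, r, may reveal the effect, on limited evidence. Results vary among labs, so check yours. Hand-score E-to-R and E-to-r on identical pumps, blind, treating unclear r spikes as missing. If either lengthens, report both. If r is often illegible, film the grinder. If both stay flat, increase the dose or soak time before reporting no effect.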